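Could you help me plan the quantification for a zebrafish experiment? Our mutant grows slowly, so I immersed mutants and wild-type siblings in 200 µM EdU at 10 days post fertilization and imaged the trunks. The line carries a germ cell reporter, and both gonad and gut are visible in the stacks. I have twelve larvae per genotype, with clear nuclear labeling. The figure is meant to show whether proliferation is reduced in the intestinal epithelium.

The standard approach is to count the EdU-positive fraction, and its weak spot at this age is the germline. Germ cells can go unlabeled despite dividing, even beside a brightly labeled gut. Reports on that are mixed, so if you ever study those cells, first check labeling in wild types whose germ cell numbers are increasing.

Your figure concerns intestinal epithelium, which labels readily from the bath. That weakness does not affect your question, so use your EdU data as planned.

1. Choose the same intestinal region in every larva using anatomical landmarks, and confirm that stages and exposure times are comparable.
2. Have a colleague conceal the genotypes, and set a common threshold above background.
3. Count epithelial nuclei once each, leaving out the surrounding muscle and any fluorescence in the lumen.
4. Calculate 100 × labeled epithelial nuclei / total epithelial nuclei for each fish.
5. Plot the twelve values per genotype, and report the difference with a confidence interval.

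A lower mutant value would mean that a smaller share of the epithelium synthesized DNA during the bath.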